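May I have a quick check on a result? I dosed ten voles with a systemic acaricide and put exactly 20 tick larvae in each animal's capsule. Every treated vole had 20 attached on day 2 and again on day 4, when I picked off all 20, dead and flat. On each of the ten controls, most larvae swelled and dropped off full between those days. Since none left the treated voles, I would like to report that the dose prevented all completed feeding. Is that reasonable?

Yes, report 100% for this experiment. Unchanged attachment counts are deceptive when some larvae go unseen, because those can feed and leave or take the place of others in the tally. You would then need to collect replete larvae to know how many succeeded. However, you removed every larva you applied to the treated voles, dead and flat, so none could have finished. With treated mean T equal to zero and control mean C above zero, 100 × (C − T) / C gives 100%. State that this covers ten voles under capsule conditions.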